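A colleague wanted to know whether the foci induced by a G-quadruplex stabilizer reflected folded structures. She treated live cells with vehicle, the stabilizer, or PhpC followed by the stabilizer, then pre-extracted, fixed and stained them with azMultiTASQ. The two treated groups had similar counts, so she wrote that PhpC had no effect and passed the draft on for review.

Her conclusion needs a PhpC-only group. With this stain, PhpC alone can add foci, modestly in nuclei and severalfold in cytoplasm, so similar totals may conceal a weakened stabilizer response. She should rerun vehicle (V), stabilizer (L), PhpC (P) and the combination (PL) together, scoring each compartment separately. Suppression is supported if, across independent experiments, L/V clearly exceeds one, PL/P is smaller than L/V, and PL − P is smaller than L − V without saturated counts. Evidence for the baseline rise is limited, so she should report her own P/V.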